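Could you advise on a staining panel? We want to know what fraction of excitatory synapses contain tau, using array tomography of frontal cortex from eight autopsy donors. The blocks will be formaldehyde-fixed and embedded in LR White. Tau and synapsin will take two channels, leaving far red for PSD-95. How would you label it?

Your denominator will depend on one binding site in tissue that waits before fixation. Whenever such a site becomes obscured or altered, its target drops out of the count. Huntingtin clumps, for example, look hollow with one antibody and filled with another, probably because their sites differ in availability. You could similarly miss most synapses and calculate your tau fraction from stray puncta.

Avoid the standard clone, K28/43. Although good in mouse and surgical cortex, it gives almost no specific signal in autopsy cortex, for reasons still unproven. Begin with its sibling K28/77, and screen K28/74 and K28/37 too. Titrate on serial 70 nm sections from several of your donors, exclude lipofuscin, and choose a clone whose puncta persist across sections beside synapsin.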